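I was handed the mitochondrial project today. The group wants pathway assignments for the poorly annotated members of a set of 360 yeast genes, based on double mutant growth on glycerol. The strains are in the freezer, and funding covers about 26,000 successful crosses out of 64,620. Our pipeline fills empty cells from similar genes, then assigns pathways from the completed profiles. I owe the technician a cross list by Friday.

With 60% missing, my assignments will lean on imputation, which needs genes compared over common partners. Scattered crosses would leave only 360 × 0.4², about 58, probably making neighbors less reliable. Below half coverage, a fixed panel can do better.

I'll therefore pick 79 genes randomly and cross each against the entire set. That buys 79 common partners for 25,280 crosses, leaving about 700 random nonpanel pairs purely for testing predictions. Support for this design is mixed, so before Friday I'll repeatedly mask a comparable dense map under both layouts.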